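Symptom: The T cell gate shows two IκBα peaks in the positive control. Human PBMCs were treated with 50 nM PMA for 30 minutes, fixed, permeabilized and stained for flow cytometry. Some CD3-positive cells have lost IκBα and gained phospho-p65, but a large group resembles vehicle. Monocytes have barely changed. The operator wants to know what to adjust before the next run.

The usual first fix is to add ionomycin, but doing so could hide a technical fault. Although T cells need it for strong cytokine production, PMA alone normally triggers early NF-κB signaling throughout both the T and B cell populations. A large, separate unshifted peak therefore calls for these checks.

1. Inspect B cells in the same tube. A poor shift there also suggests a shared reagent or handling problem.
2. Repeat with a fresh PMA aliquot at 50 nM, mixed thoroughly, for 30 minutes in a water bath verified at 37°C.
3. Stop promptly with ten volumes of fixative for 10 minutes at 37°C, then give 30 minutes in methanol-based buffer on ice.
4. Compare each lineage with its vehicle. One displaced peak passes even if its tail overlaps the control.

The quiet monocytes are expected. Verify them with 100 ng/mL ultrapure LPS.

This pattern has limited support beyond healthy cells cultured overnight, so run such cells alongside fresh or patient material.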